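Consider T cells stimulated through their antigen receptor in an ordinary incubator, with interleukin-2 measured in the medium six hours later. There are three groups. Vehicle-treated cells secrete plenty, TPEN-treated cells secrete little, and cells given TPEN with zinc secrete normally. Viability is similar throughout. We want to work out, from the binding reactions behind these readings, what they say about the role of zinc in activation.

TPEN binds Cu(I) with log K = 16.8. Oxygen converts this to bound Cu(II), with log K = 20.6, pulling even tightly held copper onto TPEN. This occurs in buffer and plausibly in cells. Zinc competes, with pZn denoting −log of free molar zinc:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

At pH 7, 1 nM free zinc weakens Cu(I) binding roughly a millionfold. Either metal's involvement therefore predicts rescue. To separate them, run vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Suppression by PSP-2 that disappears with loading implicates copper.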